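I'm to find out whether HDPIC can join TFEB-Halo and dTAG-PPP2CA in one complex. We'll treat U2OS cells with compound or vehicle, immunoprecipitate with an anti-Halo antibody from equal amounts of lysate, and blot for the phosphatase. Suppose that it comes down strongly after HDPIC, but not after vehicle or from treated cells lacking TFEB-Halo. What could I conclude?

Sticking to the beads is the obvious objection, and the cells without bait dispose of it. More interesting is that I'm comparing samples after a treatment that may change the amount of the protein it binds. Chloroalkane bridges can deplete TFEB-Halo without detectably dephosphorylating it, which misleads anyone who takes a falling signal as success.

My evidence, though, would be a signal appearing. The treated cells may well hold less TFEB, but having less bait can't create a partner band that is missing when bait is plentiful. At worst it would weaken my positive.

I could conclude that HDPIC brings the two proteins into a complex. That makes no claim about catalysis and answers what I was asked, so I'll run the pull-down as written.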